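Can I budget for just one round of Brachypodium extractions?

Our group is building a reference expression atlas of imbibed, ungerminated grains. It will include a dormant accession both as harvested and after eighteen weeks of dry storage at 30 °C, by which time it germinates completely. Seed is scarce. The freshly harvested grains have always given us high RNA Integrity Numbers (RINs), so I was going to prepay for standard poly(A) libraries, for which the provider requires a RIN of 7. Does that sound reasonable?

RIN mainly reports the condition of ribosomal RNA, and a seed can germinate with some of that RNA broken. A few months of warm, dry afterripening can lower the score by about two units, and the loss persists through early imbibition. Storage damage and the breakdown of stored transcripts on the way to germination are plausible causes, though neither is proven. Your fresh grains are therefore a poor guide to the stored ones, and I would hold off paying.

1. Estimate each lot separately. If fresh grain gives 8 to 9, pencil in 6 to 7 for stored grain. This rule of thumb rests on one red rice genotype, so spend a little seed on a pilot of your own.
2. Settle the terms with the provider now, as this decides whether the stored lot enters the atlas at all. Ask for acceptance around 6 and one tolerant method for every sample. Ribosomal RNA depletion is an option, since poly(A) selection of fragmented RNA favors the 3′ ends of transcripts.
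3. Extract the lots in parallel. Given sound dormant controls and full germination, a steady deficit in stored grain is probably due to treatment, and repeating it would waste seed. Investigate if controls decline, replicates disagree or scores land well beneath 6.
4. Reserve grain from each lot for several days of imbibition too cold to allow germination. Integrity will be tied to dormancy status, so correcting for it mathematically can strip out true differences. The cold-incubated stored grain gives you a low-RIN comparison instead.
5. Examine expressed-gene totals, the most abundant transcripts and clustering. Similar totals and top transcripts, with only one of the low-RIN groups far from the rest, argue against a general degradation artifact, although particular transcripts may be affected.
6. Record storage history in the atlas, and tell users that raised respiratory or fermentation expression could reflect recovery from storage.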